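Dear colleague,

It seems safe to a neuroscientist that a stain which marks activated microglia brilliantly will also mark untreated ones. In mixed rat cultures, though, the lectin IB4 can barely distinguish the branched cells from background. Untreated cultures are undercounted most, and totals need an antibody that labels both shapes.

At sea, the symbiont Richelia is counted by its orange glow. It keeps that colour in some diatom hosts but can be unaccountably red in another, where it goes unnoticed. In each case, easy success with one group conceals failure with its neighbour.

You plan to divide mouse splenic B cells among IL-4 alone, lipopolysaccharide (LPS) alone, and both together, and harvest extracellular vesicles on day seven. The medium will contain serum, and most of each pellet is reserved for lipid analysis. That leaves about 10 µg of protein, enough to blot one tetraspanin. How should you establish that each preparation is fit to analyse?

You too need one label to cover several biological states, and whichever state displays it poorly will seem to have yielded nothing. Your LPS cultures could be the bright microglia or orange symbionts, giving you confidence in a test that wrongly rejects the IL-4 group. No common mechanism is known, so the choice must rest on observation.

IL-4-only vesicles reliably show CD9, but neither CD81 nor CD63. LPS makes CD81 strong, while CD63 is strong only with both stimuli. Use CD9 for all three groups, after a pilot of each. Run non-reducing samples beside lysate and processed cell-free medium, and cut the membrane near 50 kDa. Accept preparations with CD9 above the medium control on the lower piece, and no calnexin on the upper, provided that the lysate shows it.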